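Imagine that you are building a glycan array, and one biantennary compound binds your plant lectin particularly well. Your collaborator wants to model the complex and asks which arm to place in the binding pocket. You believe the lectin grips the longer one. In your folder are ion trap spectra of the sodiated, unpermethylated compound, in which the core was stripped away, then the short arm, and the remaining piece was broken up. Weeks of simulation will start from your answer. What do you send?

Before you send anything, ask how that last ion was born. You are reading three losses from its reducing mannose, at 60, 90 and 120 daltons. If the core was the last thing to leave, a 1→6 linkage gives you roughly five to three and a half to one. But if the 3-arm left last, that very same linkage gives you four to six to one.

Notice that ninety now wins, although the compound is pure and its linkage has not changed. In your folder, an arm did leave last. Go by the winner, and your collaborator may spend weeks docking the wrong isomer. Call it a mixture, and they may model a compound you never had. To claim 1→3, you need ninety at five or more times each of its neighbors.

So go back to the whole glycan and make the cuts the other way round. If four to six to one becomes five to three and a half to one, tell them to use the 6-arm. And try a known compound too, because these are empirical figures with little testing behind them.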